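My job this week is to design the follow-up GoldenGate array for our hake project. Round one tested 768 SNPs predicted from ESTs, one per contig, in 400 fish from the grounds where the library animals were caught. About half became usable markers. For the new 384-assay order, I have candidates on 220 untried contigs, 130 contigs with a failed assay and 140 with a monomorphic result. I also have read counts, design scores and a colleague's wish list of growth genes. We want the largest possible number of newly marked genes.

The main decision is how to treat the 270 contigs that have already disappointed us. Sorting them together by design score would assume that both disappointments mean the same thing. Yet a failed assay probably just met an intron or a variant under an oligo, and another position can avoid it. A monomorphic assay actually tested the alignment's prediction and found nothing. If miscalled reads or a rare haplotype were responsible, they may account for the other sites as well. With 400 fish from the right grounds, I can hardly blame sampling.

First, I will verify the old classifications, separating failed, monomorphic and polymorphic results, and flagging heterozygosity above about 0.9 as probable paralogy.

Second, I will give the 220 untried and 130 failed contigs equal standing, keeping new oligos off the failed sites. That fills 350 positions.

Third, I will admit monomorphic contigs only to the remaining 34, however attractive their scores look.

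Fourth, wherever I have a choice of site, I will look for at least three minor-allele reads, preferably from different fish. That is a reasonable but untested precaution, and it will tilt the panel towards common alleles.

Fifth, the growth genes must meet the same criteria, since an interesting function does not make a SNP real. For essential genes on monomorphic contigs, I will warn my colleague to expect about three assays per marker instead of two.

Yield is the proportion of assays that work times the proportion of those that vary. Applying our earlier one-half to 350 assays, and two-thirds of that rate to 34, gives a forecast of roughly 185 markers.

Finally, because the basis for these weights is thin, I will calculate both proportions for each category after the run, with binomial confidence intervals. If failures repeat often, perhaps through short exons or dense polymorphism, I will revise the ranking.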